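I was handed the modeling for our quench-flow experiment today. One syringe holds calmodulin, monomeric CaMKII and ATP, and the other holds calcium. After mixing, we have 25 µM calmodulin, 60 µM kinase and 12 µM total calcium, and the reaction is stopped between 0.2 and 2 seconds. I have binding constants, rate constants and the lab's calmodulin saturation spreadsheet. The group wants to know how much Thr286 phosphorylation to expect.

The spreadsheet is tempting, but its equilibrium estimate of fully loaded calmodulin (CaM4) could make my prediction about a hundredfold too high. Our scarce calcium will scatter over partly loaded molecules, and the fast N-lobe and slow C-lobe will probably seldom be full together. Letting only CaM4 bind kinase errs downward, but only severalfold, so I cannot count on cancellation.

Above all, then, I need loading kinetics with calcium conserved. I will write mass-action equations for nine calmodulin states, with zero, one or two ions per lobe, both free and kinase-bound. In each cycle, kinase must tighten calcium binding by the same factor that calcium tightens kinase binding. Bound subunits will pair and phosphorylate at about 1 per second with CaM4, and 10 to 20 times slower with one loaded lobe.

Then I will vary the uncertain constants, especially pairing affinity, and plot free calcium and every state. Total CaM4 cannot exceed 12/4, or 3 µM. The error sizes come from models alone, so I will run both calculations for our mixture.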